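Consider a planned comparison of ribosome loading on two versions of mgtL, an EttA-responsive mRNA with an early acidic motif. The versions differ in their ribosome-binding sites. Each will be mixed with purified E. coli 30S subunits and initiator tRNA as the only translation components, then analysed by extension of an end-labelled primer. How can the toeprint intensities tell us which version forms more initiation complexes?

Each extended primer carries one label, so band intensity is proportional to the number of cDNA molecules. An mRNA with a stable initiation complex yields a shortened product, while an unoccupied mRNA yields a full-length one. Call their background-corrected intensities T and F. The apparent occupied fraction is then T/(T + F).

This reasoning requires the complex of interest to leave a band. It fails as a test for mgtL's acidic site during translation in purified reactions, where buffer gives no toeprint despite the site's response to EttA. There, one adds ATPase-deficient EttA-EQ2 and checks that neutralising the motif removes the band.

Here the mixture has no large subunits, elongation factors or elongator tRNAs. No peptide is made, so the acidic residues are never incorporated. The complex being counted is the ordinary 30S initiation complex, which toeprinting detects directly.

Use equal concentrations and incubation times, subtract stops seen without subunits, and calculate the fraction across replicates. Rank the two versions by T/(T + F), without adding EQ2.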